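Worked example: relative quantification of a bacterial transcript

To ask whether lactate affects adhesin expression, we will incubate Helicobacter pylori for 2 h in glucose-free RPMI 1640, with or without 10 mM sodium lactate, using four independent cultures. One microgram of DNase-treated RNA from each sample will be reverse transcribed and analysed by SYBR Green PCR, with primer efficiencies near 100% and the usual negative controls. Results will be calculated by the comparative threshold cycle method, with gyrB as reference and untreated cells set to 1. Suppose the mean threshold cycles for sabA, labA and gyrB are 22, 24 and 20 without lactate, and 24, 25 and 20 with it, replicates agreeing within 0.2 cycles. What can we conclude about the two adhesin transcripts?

At close to 100% efficiency, the product doubles every cycle, so a threshold reached one cycle later indicates half as much starting template. The comparative method first subtracts the reference gene's threshold cycle from the target's (ΔCt), correcting for differences in input. It then subtracts the untreated ΔCt from the treated ΔCt (ΔΔCt), and relative expression is 2^(−ΔΔCt).

This assumes that lactate does not alter gyrB itself. Here, every reaction began with the same mass of RNA, and gyrB crossed the threshold at cycle 20 in both conditions. For its regulation to explain even the smaller adhesin shift, gyrB would have to change twofold and be masked by an opposite technical error consistently across four cultures. The reference can therefore be taken as stable.

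For sabA, ΔCt is 22 − 20 = 2 without lactate and 24 − 20 = 4 with it. ΔΔCt is 2, giving a relative expression of 0.25.

For labA, ΔCt is 24 − 20 = 4 without lactate and 25 − 20 = 5 with it. ΔΔCt is 1, giving a relative expression of 0.5.

Both shifts are well beyond the 0.2-cycle spread among replicates. After 2 h under these conditions, lactate has lowered both adhesin transcripts, sabA about fourfold to 25% of its untreated level and labA about twofold to 50%.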